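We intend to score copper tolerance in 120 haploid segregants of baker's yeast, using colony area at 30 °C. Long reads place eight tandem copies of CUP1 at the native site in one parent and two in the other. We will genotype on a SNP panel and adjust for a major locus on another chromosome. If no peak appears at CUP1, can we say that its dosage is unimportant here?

Your panel records where a segment came from, while your claim concerns how many repeats it holds. Tandem arrays can contract or expand without any change in nearby SNPs, and when contraction brings the two marker classes closer in dosage, their phenotypes converge too.

If many segregants with the eight-copy parent's SNPs carry fewer copies, you could dismiss a gene that matters. I can only suspect this in your cross, but without counts you could report no more than "no haplotype effect detected".

To settle it, measure CUP1 copies in every scored segregant by quantitative PCR against a single-copy reference, preferably from the culture you plate. Plot the counts by haplotype. If they sit at eight and two, the scan adequately tests the average effect. Otherwise, regress colony area on copies within each major-locus genotype, and call dosage unimportant only if both confidence intervals exclude a meaningful slope.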